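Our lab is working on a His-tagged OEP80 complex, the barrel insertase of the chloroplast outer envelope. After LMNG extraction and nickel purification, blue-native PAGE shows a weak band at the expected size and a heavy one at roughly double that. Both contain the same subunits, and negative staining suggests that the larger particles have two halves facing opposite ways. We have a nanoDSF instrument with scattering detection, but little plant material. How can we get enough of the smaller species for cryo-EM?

Your complexes are probably pairing in detergent, and collecting only the small species would sacrifice most of your protein. Look for an additive that prevents the pairing.

Heat purified aliquots with candidate additives from 20 to 95 °C at 1 °C per minute, including buffer and water controls. Record aggregation as well as unfolding. This only gives a shortlist, since a stable protein can still be dimeric, and purification may need less additive than the screen.

Next, run small extractions with and without each hit. Start with 200 mM arginine, which favors single copies of the related mitochondrial machinery but is unproven for yours. Recheck the pH, add detergent last, and keep arginine present through elution. Drop it for gel filtration.

Nickel capture is untested in this procedure. Avoid EDTA, wash with 20 mM imidazole and elute with 300 mM. Arginine can weaken binding, so examine the flow-through and washes. If losses are heavy, lower the imidazole or arginine, or change tags.

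Choose the lowest dose giving mainly single complexes on blue-native PAGE after concentration, and verify the subunits by SDS-PAGE.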